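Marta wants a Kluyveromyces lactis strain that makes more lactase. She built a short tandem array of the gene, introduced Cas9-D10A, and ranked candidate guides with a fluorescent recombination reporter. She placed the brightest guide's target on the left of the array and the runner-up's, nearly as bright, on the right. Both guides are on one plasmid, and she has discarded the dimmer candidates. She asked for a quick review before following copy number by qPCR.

Marta should retrieve the dimmer guides. Two strong flanking nicks can add fewer copies than their separate rates predict, or none at all. She should keep her best guide and try opposite it one with a third to half of its solo expansion rate, plus a weak one. Even a nearly idle guide can multiply a strong partner's effect. Since position changes strength, she should measure each alone in the finished construct, then choose the pair adding most copies per generation. The evidence is limited to Saccharomyces, so her original pair belongs in that comparison.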